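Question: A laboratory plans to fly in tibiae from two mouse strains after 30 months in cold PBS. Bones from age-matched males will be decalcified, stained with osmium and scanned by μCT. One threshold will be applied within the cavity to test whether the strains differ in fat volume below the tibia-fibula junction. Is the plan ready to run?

Model answer: Measuring contents after long storage and transport raises the possibility that some have escaped, making the specimen seem naturally poor in them. Mouse tibiae with this history can rupture through the proximal cortex and lose marrow, for reasons not established. Proximal and total fat are then underestimated, so those endpoints need intact bones.

To mislead, however, the loss must reach the region being measured. This question concerns only fat below the junction, and distal fat shows no detectable change with proximal rupture. Some bones may well split higher up without altering the answer.

The plan can run. Contour the distal cavity, apply the common threshold, multiply voxel count by voxel volume and compare the strains.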